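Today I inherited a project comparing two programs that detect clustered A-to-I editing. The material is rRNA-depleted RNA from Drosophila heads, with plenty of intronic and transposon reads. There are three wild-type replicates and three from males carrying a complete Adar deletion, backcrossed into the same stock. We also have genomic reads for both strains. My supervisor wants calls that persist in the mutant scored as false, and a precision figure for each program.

My first question is whether anything in the mutant can still edit these RNAs. In mammalian cells, deleting ADAR1 leaves ADAR2, which can sustain much intronic repeat editing, so false calls have to be judged against a double knockout. The size of that residual differs among labs' reports and needs checking in each system.

These are flies, though, and flies have only one ADAR gene. The deletion already removes the whole activity. My supervisor's scoring is right, and I need no additional strain.

1. I will run both programs on pooled wild-type reads, merge regions of the same mismatch type within 100 nucleotides, and begin with a minimum of five sites. Wherever strand is ignored, I will include T-to-C with A-to-G.

2. I will put C-to-T and G-to-A through identical processing and use them to tune the thresholds against noise.

3. I will recount each region in both genotypes as E = G/(A+G) over reference adenosines. Poorly covered regions will be unevaluable, because missing reads cannot demonstrate lost editing.

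4. I will accept clusters with 1 − E(mutant)/E(wild type) of at least 0.85. Essentially unchanged clusters will be false, and those in between will be ambiguous.

5. I will check the genomic reads for remaining strain differences, since a variant carried only by the wild type would mimic editing that disappears.

6. I will call clusters independently in the mutant. I expect editing-type transitions to be about as common as the controls, which is my routine confirmation of the background.

7. I will report precision for each program as accepted/(accepted + false), with the ambiguous and unevaluable counts alongside.

The five-site rule excludes isolated editing sites, including real recoding sites, so I will state that the comparison covers clusters only. I can start with the files I have.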